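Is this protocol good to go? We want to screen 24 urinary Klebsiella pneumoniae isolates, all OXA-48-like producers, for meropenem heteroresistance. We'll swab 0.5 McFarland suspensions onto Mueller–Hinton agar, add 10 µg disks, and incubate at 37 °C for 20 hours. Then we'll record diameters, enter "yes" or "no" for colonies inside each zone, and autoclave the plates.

Best answer: Look at where your stopping time comes from. It was set for the bulk population, and you're applying it to an unusual minority. When ordinary cases set the clock, those with a longer lag get recorded as incapable. Plant scientists meet this with Impatiens buds, which barely take up genes during the standard two or three days with Agrobacterium but do well given six, although nobody knows why.

Your minority is the cells surviving near the disk. Some may still be too few to see when you autoclave them, so your "no" column is liable to contain positives.

In OXA-48-like producers, a zone that is spotless at 20 hours can contain colonies at 40. Take diameters and photographs as planned, but replace "no" with "undetermined" and put the plates back. At 40 hours in total, compare them closely with the photographs, and call only the still-clear zones screen-negative.

If you're avoiding reincubation because meropenem decays, control for that directly. Keep a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam going for those same 40 hours. A clear combination zone suggests that the late growth depends on an enzyme that avibactam inhibits. A clear susceptible zone argues against decay alone, and colonies there mean repeating the run.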